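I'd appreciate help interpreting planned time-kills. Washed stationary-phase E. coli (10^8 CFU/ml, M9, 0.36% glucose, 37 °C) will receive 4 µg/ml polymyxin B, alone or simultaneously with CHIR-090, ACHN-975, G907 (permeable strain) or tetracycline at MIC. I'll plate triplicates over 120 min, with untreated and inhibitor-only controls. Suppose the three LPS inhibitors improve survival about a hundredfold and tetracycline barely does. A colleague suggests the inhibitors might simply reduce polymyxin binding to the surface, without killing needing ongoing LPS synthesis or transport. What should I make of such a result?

Polymyxin starts in solution at about 3 µM, or roughly twenty million molecules per cell, against a few million surface LPS molecules. Its first destination is LPS that is already in place, and it binds within seconds to minutes. CHIR-090 and ACHN-975 inhibit cytoplasmic LpxC, while G907 inhibits MsbA at the inner membrane, so none removes or directly occupies those surface sites.

Killing can depend steeply on bound drug, but even a modest reduction in binding needs a mechanism. Depleting surface LPS requires growth or turnover, and modifying enough lipid A takes time. With simultaneous addition to cells just leaving stationary phase, binding should precede both. Sequestration in solution is also unlikely for chemically different inhibitors at low concentrations. Less drug might accumulate later because fresh LPS stops arriving, but that would itself reflect a dependence on LPS supply.

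From the surface, polymyxin must reach the inner membrane to kill, and the outcome is finally recorded as colonies. Drug carried onto plates could lower counts, but dilution limits this, and carryover should be similar across treatments. Tetracycline's weak effect argues against protection by growth inhibition alone, since existing enzymes can continue making and exporting LPS.

The hundredfold protection would therefore support the conclusion that efficient polymyxin killing under these conditions requires ongoing LPS synthesis and transport. Reduced initial binding is an unlikely explanation. An early binding measurement with labelled polymyxin could confirm this, and it should show similar binding with and without the inhibitors.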